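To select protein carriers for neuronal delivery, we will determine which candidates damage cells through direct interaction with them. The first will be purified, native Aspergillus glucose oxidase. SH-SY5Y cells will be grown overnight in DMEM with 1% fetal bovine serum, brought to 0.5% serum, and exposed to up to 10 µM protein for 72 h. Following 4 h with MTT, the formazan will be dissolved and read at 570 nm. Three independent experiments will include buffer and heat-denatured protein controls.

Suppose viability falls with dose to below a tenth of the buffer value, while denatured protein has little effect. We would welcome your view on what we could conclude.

Reading an MTT loss as direct protein toxicity assumes that the protein leaves the medium unchanged. Glucose oxidase does not. DMEM contains about 5.5 or 25 mM glucose, which the enzyme converts, using oxygen, into hydrogen peroxide and gluconic acid.

This effect is easily large enough to explain your result. Even nanomolar enzyme can generate roughly tens to hundreds of micromolar peroxide within hours, enough to kill SH-SY5Y cells, and 0.5% serum offers little protection. At micromolar doses, glucose depletion, oxygen depletion and acidification add to the damage. Heating destroys catalysis along with the fold, so your denatured control would be harmless whether the cause was contact or medium chemistry.

You could conclude that active glucose oxidase is toxic in this medium, most likely through peroxide, but not that it damages cells by interacting with them. To test that, compare a folded but catalytically inactive variant, and separate active enzyme from the cells with a dialysis membrane. Toxicity across the membrane would show that contact is unnecessary. Excess catalase should also rescue cells at low enzyme doses, although it may fail at high doses because glucose is still consumed.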